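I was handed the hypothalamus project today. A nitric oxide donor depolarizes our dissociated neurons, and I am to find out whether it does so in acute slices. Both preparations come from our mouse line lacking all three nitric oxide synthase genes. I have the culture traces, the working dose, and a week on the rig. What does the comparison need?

A hasty report would blame any weak slice response on nitric oxide already present. That explanation applies when neighboring cells release enough to saturate the pathway, and I would test it by blocking synthesis and repeating the dose. But these mice have no synthase, so there is nothing for an inhibitor to block.

I will simply apply the same dose, subtract the baseline from the potential between spikes at fixed times, and compare preparations. If slices respond less, I will examine donor access, synaptic input, and changes caused by culturing.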